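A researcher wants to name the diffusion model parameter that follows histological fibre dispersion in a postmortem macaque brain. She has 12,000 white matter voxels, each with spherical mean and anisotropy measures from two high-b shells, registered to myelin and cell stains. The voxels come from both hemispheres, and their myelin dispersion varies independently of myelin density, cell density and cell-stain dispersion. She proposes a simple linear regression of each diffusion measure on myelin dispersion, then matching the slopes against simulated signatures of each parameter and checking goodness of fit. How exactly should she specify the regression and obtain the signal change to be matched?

A simple slope will absorb anything that travels with myelin dispersion, so my first worry is that it could blend dispersion with density or cellularity and match the wrong parameter. Here dispersion varies independently of myelin density, cell density and cell-stain dispersion, so those should mainly add scatter. Pooling hemispheres would matter if they differed in both dispersion and signal offset, but nothing given suggests that.

Registration error and noisy histology will shrink the slopes. With one shared predictor and roughly random error, however, they shrink by the same factor, preserving the direction used for matching. That direction would be distorted if each diffusion measure were standardized separately from the simulations, so both need identical units and normalization. Neighbouring voxels also share information, which affects the uncertainty more than the slopes.

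I am fairly confident, then, that her simple regression is adequate. She should subtract the mean from myelin dispersion and fit each of the four measures, the spherical mean and anisotropy at each shell, as an intercept plus a slope times centred dispersion, using the same voxels throughout. The four intercepts give the baseline signal. The four slopes, multiplied by one modest dispersion increment such as a standard deviation, give the signal change vector. Resampling whole sections or spatial blocks supplies its joint covariance without treating 12,000 voxels as independent.

She can then perturb each model parameter around settings that reproduce the baseline, compare each simulated direction with her vector using that covariance and a free magnitude, and check that the best match leaves acceptably small residuals. I would go ahead on that basis, expecting the orientation dispersion parameter to win, with anisotropy falling in both shells while the spherical means stay nearly unchanged.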